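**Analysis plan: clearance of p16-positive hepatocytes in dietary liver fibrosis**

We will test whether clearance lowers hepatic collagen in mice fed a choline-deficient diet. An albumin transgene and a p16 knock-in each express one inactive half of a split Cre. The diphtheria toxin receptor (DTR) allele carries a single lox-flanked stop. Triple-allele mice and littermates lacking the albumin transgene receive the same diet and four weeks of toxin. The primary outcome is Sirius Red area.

A control carrying the tissue driver and DTR takes priority when that driver alone removes one of two stops, exposing a whole lineage to possible leak that other controls escape. Here the albumin driver makes an inactive fragment and removes nothing alone. Non-target hepatocytes retain the same stop in both groups, so any read-through is already matched.

We will therefore use the planned littermates, which also match the p16 knock-in. Sections will be scored blind and averaged within each mouse. We will report the difference between group means with its 95% confidence interval.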